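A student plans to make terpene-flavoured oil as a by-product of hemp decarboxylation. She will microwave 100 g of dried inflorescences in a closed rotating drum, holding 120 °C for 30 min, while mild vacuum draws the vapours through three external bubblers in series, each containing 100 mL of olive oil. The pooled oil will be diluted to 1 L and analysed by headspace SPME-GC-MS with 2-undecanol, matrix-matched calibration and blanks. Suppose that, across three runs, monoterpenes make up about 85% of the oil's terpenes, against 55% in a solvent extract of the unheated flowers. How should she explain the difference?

Consider what a myrcene or pinene molecule experiences as the drum warms. It sits in trichome resin, and with a normal boiling point around 155 to 170 °C, it already has a substantial vapour pressure at 120 °C. Escaping moisture and the vacuum carry it out over the half hour. Caryophyllene and humulene, which boil roughly 100 degrees higher, are tens of times less volatile, so much of their supply stays in the resin. Some that does leave can condense in cooler tubing. The vapour is therefore rich in monoterpenes before it reaches any oil.

In the first bubbler, the molecule cools and dissolves readily. Continued gas flow could strip it out again, but it would then have to escape two more traps. With cool oil and mild vacuum, that loss is probably modest. More decisively, breakthrough preferentially removes monoterpenes, so it would lower their share. It could reduce her yield, but it cannot explain a rise from 55% to 85%.

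After pooling and dilution, the molecule should remain dissolved and largely unchanged if the bottle is kept closed and cool. In the SPME vial, it enters the headspace much more readily than a sesquiterpene does. That could mimic the whole enrichment if she compared raw peak areas, but matrix-matched calibration of the individual terpenes accounts for it.

She should explain the difference as fractionation by volatility. The solvent extract approximates the flowers' whole terpene content, whereas the oil collects the portion that evaporates and travels to the traps. If the remainder is mostly sesquiterpenes, the ratio has moved from about 1.2 to 5.7, a plausible enrichment of between four and fivefold. This does not imply that monoterpenes were formed or completely recovered. Extracting the heated flowers should show the complementary, sesquiterpene-rich residue.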